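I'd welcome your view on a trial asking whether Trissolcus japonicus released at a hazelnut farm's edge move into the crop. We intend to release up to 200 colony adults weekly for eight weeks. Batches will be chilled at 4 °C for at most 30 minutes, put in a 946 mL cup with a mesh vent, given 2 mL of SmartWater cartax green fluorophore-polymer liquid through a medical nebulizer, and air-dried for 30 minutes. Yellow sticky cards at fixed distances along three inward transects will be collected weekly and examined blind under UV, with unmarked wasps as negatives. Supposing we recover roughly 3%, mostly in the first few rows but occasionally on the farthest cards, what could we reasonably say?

Let's start with what has to happen for us to score a wasp: it must survive marking, leave the cup, travel, hit a card and still glow. The step to examine is departure, because these wasps are only about 1.5 mm long, and dried polymer could weigh them down or stick their wings.

Two millilitres sounds enormous beside that body size, but a nebulizer delivers droplets a few micrometres across, and most of the liquid will settle on the cup or leave through the vent. We expect fine specks on each wasp, with the carrier evaporating during drying. Brief chilling should also wear off in that interval. To create the whole near-edge pattern, marking would have to hobble a large share of the wasps, which seems unlikely unless they sit in pooled liquid. Counting those left in the cup would reveal that. Any impairment would also tend to shorten movement, so it could not explain away arrivals deep in the crop.

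Next we should consider what the falling catch means. As wasps spread out, each distant card intercepts a smaller share of them, so even freely dispersing insects give us the most captures near the release point. That limits any claim that they prefer the edge, but it leaves the evidence for entry intact. At most we release 1,600 wasps, so 3% is about 48 captures, enough for a broad pattern but thin for describing the tail.

We could reasonably say that released wasps move from the edge into the hazelnuts, that most recaptures occur in the first few rows, and that some travel at least as far as the farthest cards. We should report catch per card at each distance. The 3% is the recapture rate, and the share entering the crop is probably considerably higher, while maximum range may lie beyond our transects.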